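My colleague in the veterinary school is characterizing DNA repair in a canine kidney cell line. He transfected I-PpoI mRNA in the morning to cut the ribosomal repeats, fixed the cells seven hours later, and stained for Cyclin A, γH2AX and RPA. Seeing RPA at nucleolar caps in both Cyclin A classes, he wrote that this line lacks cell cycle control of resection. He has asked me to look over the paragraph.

I would hold that claim until he has earlier coverslips. Cells with intact control could give exactly this picture at seven hours. In human cells, RPA at these breaks is mostly an S/G2 feature for two hours, with G1 joining from roughly four. Continued cutting may be responsible, though that remains unproven, and dog cells may keep a different schedule.

He should repeat the transfection and fix at 0, 1, 2, 4 and 6 hours. The deciding sample is the first in which both classes have clear, comparable γH2AX and Cyclin A-positive cells have RPA above an inactive-nuclease control. He should include foci within nucleoli, because these can appear before caps, and plot the fraction of damaged cells that are RPA-positive in each class. Sensitivity to CtIP depletion, together with RPA2 Ser4/Ser8 phosphorylation, would support calling the signal resection.

An early gap that later closes would mean that prompt resection does depend on stage, with G1 resection following prolonged exposure. For now, his paragraph can say only that both classes carry RPA by seven hours.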